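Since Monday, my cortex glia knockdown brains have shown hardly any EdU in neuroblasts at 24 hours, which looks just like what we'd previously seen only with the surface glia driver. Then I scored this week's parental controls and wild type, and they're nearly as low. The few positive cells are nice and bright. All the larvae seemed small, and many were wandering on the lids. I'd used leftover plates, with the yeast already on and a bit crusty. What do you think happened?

I think the larvae were underfed because the yeast had dried out. Newly hatched larvae struggle to eat crusty paste, and neuroblasts need dietary amino acids to leave quiescence, through a fat body signal that prompts release of insulin-like peptides. That would explain the small larvae, the wandering and the low EdU in every genotype. The few bright cells suggest that the labeling chemistry is fine. They're probably the four mushroom body neuroblasts and one lateral neuroblast in each lobe, which keep dividing without food, so check their positions on the slides you already have.

This week's experiment therefore can't tell you anything about the cortex glia knockdown, in either direction. Your earlier result with the surface glia driver still stands, provided its own controls reactivated normally.

Repeat with fresh plates and yeast paste made that day, about as soft as smooth peanut butter. Collect larvae hatched within a two-hour window, put the same number on each plate (30 to 50 is comfortable), and keep them at 25°C in a box with damp tissue. Run the knockdown, both parental controls and wild type together, with the surface glia knockdown as your positive control. A little blue food dye in the yeast lets you confirm within a couple of hours that they're eating, before you invest in dissections.

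To confirm the cause, put some wild-type siblings on a leftover plate in the same run. If only the freshly fed larvae grow and incorporate EdU broadly, you have your answer. If both stay small, check the incubator with a separate thermometer, and make sure the 24 hours was counted from hatching, since cool or young larvae also show little reactivation. After that, try a new batch of yeast and plates.

Once the controls recover, score EdU as a fraction of Deadpan-positive neuroblasts, and add a 48-hour sample so that you can distinguish a delay from a block.

Before you assign a phenotype to a glial subtype, count which glia each driver labels in fed 24-hour brains, using UAS-histone-RFP and anti-Repo and classifying nuclei by position. If your surface driver is moody-GAL4, it can also label many neuropil glia at this stage, so its phenotype could come from either population or both.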